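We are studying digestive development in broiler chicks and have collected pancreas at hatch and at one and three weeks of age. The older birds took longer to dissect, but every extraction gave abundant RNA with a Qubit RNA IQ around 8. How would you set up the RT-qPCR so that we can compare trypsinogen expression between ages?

Start by sizing the RNA on a Bioanalyzer or TapeStation. Pancreatic RNases work quickly, so unequal dissection times could create an apparent age effect. Your scores cannot exclude that, because IQ may remain high when RNA is badly broken and amplifies late.

This concern comes from modest evidence in neonatal pig islets, whose RNA is presumed degraded through culture day 1, with an RNA integrity number (RIN) near 2 to 3. Chick tissue needs its own check.

1. Obtain RIN for every bird. Aim for 7 or more and comparable values across ages, using 5 to 7 cautiously.
2. Measure IQ, RIN and reference-gene Ct on shared aliquots ranging from intact to severely degraded. Rely on IQ later only if it identifies the damaged ones.
3. Plot raw Ct against RIN with input held equal, and raise your cutoff if accepted samples still lag. A reference gene may not cancel the damage, since transcripts differ in stability.
4. Replace or omit failures before assaying trypsinogen, and publish RIN by age with the omissions.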